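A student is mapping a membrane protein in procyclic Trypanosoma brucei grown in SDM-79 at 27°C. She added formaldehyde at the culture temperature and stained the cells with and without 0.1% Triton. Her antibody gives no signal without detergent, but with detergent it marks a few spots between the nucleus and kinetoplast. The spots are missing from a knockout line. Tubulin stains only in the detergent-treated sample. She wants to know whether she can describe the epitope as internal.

Start from what produces a signal. An epitope must be present, survive fixation and be reached by antibody. The spots, and their absence from the knockout, establish the first two conditions. The difference between her slides therefore comes from access.

Two barriers can limit access in trypanosomes. One is the lipid membrane, which Triton removes. The other arises in bloodstream forms, where formaldehyde at 37°C appears to cross-link the variant surface glycoprotein (VSG) coat over shorter proteins. Detergent leaves that layer standing, so a surface pool can be missed on both slides. Such cells must be chilled and washed first, then fixed at 0°C.

This second barrier requires VSG. Her cells are procyclic and have none, so it drops out of the argument and gives her no reason to repeat the fixation cold.

The membrane remains. Tubulin shows that it excluded antibodies until detergent was added, and her target behaves the same way. The ordinary reading follows: she should keep her protocol and report that the staining supports an internal epitope.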